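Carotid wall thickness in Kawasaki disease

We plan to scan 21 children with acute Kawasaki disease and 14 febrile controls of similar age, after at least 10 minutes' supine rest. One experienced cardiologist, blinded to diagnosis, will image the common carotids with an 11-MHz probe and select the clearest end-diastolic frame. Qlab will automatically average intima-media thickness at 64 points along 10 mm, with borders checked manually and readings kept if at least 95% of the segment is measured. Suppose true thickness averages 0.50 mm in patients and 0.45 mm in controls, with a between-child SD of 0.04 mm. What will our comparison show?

The expected difference is 0.05 mm, or 1.25 between-child standard deviations. Its standard error is 0.04 × √(1/21 + 1/14), about 0.014 mm, giving t of about 3.6 on 33 degrees of freedom.

Could manual frame selection and border checking blur so small a difference? Averaging 64 automated points locates the mean borders much more precisely than a single caliper placement, end-diastolic frames limit cardiac-cycle variation, and one blinded reader should treat both groups alike. Allowing a rough 0.02 mm of random error per child raises the observed SD only to 0.045 mm, leaving t near 3.2 and power just under 90%. The error would have to reach about 0.06 mm to reduce detection to even odds, which is unlikely with this protocol.

Your comparison will very probably show significantly thicker carotid intima-media in acute Kawasaki disease, about 0.50 versus 0.45 mm. A typical result would be a difference of 0.05 mm, with a 95% confidence interval of roughly 0.02 to 0.08 mm and p below 0.01.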